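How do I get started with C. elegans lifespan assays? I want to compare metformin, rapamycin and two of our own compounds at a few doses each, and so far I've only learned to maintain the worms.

Start with a pilot of vehicle against 50 mM metformin, using N2 worms at 20 °C, to learn scoring before spending your own compounds. Expect a control median around 18 to 20 days and allow five weeks.

1. Add drugs to NGM cooled to 55 °C. For the full comparison, try metformin at 10, 25 and 50 mM, rapamycin at 10, 50 and 100 µM, and yours at 1, 10 and 100 µM. Match DMSO throughout, ideally at 0.2% or less, and watch for rapamycin precipitating.
2. Seed with live OP50, since metformin's effect depends on bacterial metabolism. Retest hits on killed bacteria.
3. Synchronize with a four hour egg lay. At L4, move about 100 worms per condition onto three or four coded plates, calling this day zero.
4. Transfer daily during egg laying, then twice weekly. If that becomes unmanageable, 50 µM FUdR from late L4 prevents progeny, but it can alter lifespan, so confirm hits without it.
5. Score every two days, counting worms as dead when gentle prodding gets no response. Censor those that bag, rupture or crawl off.
6. Compare Kaplan-Meier curves by log-rank test, correcting for multiple comparisons, and run three independent experiments.

Keep worms well fed for three generations beforehand, and pour spare plates for contamination losses. Stagger the compounds into manageable batches, each with its own controls.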